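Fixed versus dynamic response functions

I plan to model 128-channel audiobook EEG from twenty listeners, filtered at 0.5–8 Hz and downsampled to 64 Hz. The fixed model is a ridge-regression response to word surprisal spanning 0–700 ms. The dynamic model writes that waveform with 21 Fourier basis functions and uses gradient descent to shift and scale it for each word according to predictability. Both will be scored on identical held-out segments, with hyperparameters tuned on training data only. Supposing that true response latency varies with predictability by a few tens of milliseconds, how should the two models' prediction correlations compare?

Picture the response to each word as the same bump, arriving a little earlier or later depending on predictability. Our fixed model has to use one latency for all of them, so it learns a smeared average. The dynamic model can keep a sharper waveform and move it to the right place, and because the shift follows predictability, that rule carries over to held-out words.

We should check whether 21 Fourier functions can draw that waveform faithfully. A constant plus ten sine and cosine pairs over 700 ms reaches about 14 Hz. Our data are filtered at 8 Hz, which leaves roughly a dozen independent values in that window. For truncation to hurt, we would need substantial signal above 14 Hz, and the filter has already removed it. There could be slight ringing if the two ends of the response don't match, but that should barely affect the main peaks.

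Next, are the shifts big enough to matter? Samples are about 16 ms apart, but a band-limited waveform can be shifted by fractions of a sample, so resolution is no obstacle. If we take a latency spread of 30 ms, that is roughly 0.4 radians at 2 Hz and 0.75 radians at 4 Hz. A fixed waveform would miss very roughly 15% and 40% of the response variance at those frequencies. That gives the dynamic model something real to recover, at the cost of only a few shift and scale parameters. Most EEG variance is unrelated to surprisal, however, so both correlations will remain low.

We should therefore expect the dynamic model to have the higher held-out correlation, by a small absolute margin, roughly a few thousandths on correlations of a few hundredths. The gain should be clearest across listeners at the channels carrying the surprisal response, probably centroparietal ones. The 21-function basis is ample for this comparison.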